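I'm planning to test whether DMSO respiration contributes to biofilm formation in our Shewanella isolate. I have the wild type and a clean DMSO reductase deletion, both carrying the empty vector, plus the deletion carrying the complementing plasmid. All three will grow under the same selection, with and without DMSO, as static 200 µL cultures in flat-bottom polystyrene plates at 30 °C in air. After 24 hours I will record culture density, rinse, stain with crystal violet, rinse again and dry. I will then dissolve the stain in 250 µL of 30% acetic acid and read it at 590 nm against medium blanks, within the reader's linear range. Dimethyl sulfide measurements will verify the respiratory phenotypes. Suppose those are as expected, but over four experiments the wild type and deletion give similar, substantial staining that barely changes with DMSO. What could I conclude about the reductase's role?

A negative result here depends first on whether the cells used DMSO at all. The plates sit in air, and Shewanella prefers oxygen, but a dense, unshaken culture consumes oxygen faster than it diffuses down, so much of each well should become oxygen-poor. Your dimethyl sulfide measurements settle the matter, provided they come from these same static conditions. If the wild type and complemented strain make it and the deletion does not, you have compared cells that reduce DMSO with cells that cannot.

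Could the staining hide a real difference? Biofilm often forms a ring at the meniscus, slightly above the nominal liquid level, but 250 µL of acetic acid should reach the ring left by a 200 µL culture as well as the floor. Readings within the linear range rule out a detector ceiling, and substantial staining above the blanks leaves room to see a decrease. That holds only if much of the stain belongs to cells that need the enzyme. Would the ring need it? Those cells sit next to air, so DMSO should matter mainly on the oxygen-poor floor. By dissolving both together, you dilute any floor response with dye that may never change. If the floor supplies a tenth of the signal, even a tripling there reads as 1.2-fold overall.

Your strains may make this worse. There is experimental evidence that carrying an empty vector can enlarge the Shewanella ring until wild type and reductase mutant give similar totals. Nobody has established why or how widely this happens, so it needs checking with plasmid-free wild type and deletion in the same plates.

I would add that pair, with and without DMSO, and image every stained well from below and from the side before extraction. Make floor coverage the primary measure and score the ring separately. From the result you describe, you could say that the reductase is active and that whole-well staining shows no clear dependence on it. Whether it promotes biofilm would remain open until the floors have been compared.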